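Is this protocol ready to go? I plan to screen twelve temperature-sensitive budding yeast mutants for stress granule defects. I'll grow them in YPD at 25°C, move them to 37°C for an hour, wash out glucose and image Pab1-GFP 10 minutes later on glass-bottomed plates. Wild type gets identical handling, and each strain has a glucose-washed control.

**Best answer**

All your controls share one strong pretreatment. If it dampens the response, there may be nothing left for a mutant to lose. Mouse researchers meet this when the light used to manipulate neurons abolishes maze preference even in controls, possibly by distraction. Your equivalent of the light is heat, and you risk missing real hits. Fed controls won't warn you, since they should have few foci anyway.

An hour at 37°C can inhibit glucose-starvation granules in wild type, so change that step to 10 minutes in prewarmed medium. Add cultures left at 25°C, and check that shifted wild type roughly matches them. If it falls short, back off the heat instead of starving longer. Some alleles need more time, so retest negatives after an hour at 33°C.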